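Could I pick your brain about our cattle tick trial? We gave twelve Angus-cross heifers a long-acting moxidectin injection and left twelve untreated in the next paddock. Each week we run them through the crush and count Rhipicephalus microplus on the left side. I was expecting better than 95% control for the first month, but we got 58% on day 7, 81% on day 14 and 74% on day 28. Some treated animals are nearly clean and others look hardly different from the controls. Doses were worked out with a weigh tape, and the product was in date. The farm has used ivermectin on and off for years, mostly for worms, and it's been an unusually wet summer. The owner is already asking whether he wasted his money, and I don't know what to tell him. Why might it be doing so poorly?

My leading suspicion is resistance, since ivermectin given for worms also selects ticks, and cross-resistance can extend to moxidectin. However, the split between clean and ticky heifers means you should check dosing first.

1. Resistant ticks would survive adequate drug levels. Send engorged females from both groups for larval immersion testing against ivermectin, moxidectin and alternative acaricides. If confirmed, switch to a class that tests well.

2. Some heifers may be underdosed through tape error, leakage or misplaced injections. Weigh them on scales, inspect injection sites and compare plasma moxidectin in the three best and three worst. Low levels in the worst implicate delivery, while adequate levels favour resistance.

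3. The paddocks may differ in challenge, especially after a wet summer, and heifers vary naturally in tick burden. Correct for pretreatment counts if you have them, and allocate by those counts next time.

I'd discount day 7, because ticks die gradually after injection. Count only 4.5 to 8 mm females, since smaller ones may still die, and incubate some engorged survivors, as reduced egg laying adds control that counts miss.

Tell the owner he has had partial tick control, and that testing will show whether it's worth buying again. Meanwhile, treat heavily infested heifers with another class rather than repeating moxidectin, and watch for tick fever.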